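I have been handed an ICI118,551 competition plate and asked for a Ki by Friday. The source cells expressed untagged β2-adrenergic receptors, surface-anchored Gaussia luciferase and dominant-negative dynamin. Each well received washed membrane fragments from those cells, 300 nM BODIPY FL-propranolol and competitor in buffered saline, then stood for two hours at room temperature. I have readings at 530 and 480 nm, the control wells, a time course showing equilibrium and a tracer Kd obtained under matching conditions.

Most people would start with a one-site fit and convert the IC50 to Ki. Is there any reason for me to do otherwise?

This signal depends on receptor density near the luciferase as well as occupancy. In living cells at room temperature, low concentrations of ICI118,551 can lift it above the tracer-only level even with dynamin blocked, possibly because more receptors reach the surface. That is when the incubation belongs on ice.

These wells, though, contain washed membrane fragments. They have no working trafficking system to deliver receptors, so the room-temperature incubation is fine and I can use the plate I have.

I will divide the 530 nm readings by the 480 nm readings, subtract the tracer-free ratio and normalize to tracer alone. Then I will fit one site, checking the residuals as always and comparing the bottom plateau with the saturating-competitor wells. Finally, I will calculate Ki = IC50/(1 + 300 nM/Kd) with the supplied Kd and report it as the affinity in membranes at room temperature.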